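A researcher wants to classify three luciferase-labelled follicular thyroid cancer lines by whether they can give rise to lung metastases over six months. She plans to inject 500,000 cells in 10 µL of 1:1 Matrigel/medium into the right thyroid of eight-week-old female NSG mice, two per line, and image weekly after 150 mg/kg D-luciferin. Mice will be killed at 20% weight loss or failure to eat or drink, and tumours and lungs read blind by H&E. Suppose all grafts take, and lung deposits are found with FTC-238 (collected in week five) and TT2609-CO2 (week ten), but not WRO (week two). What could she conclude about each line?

The WRO mice were collected in week two of a study meant to last about 26 weeks. Their lungs were therefore examined much earlier than those of either positive line, and that changes what the negative result means.

A tumour in the thyroid lies against the trachea and oesophagus, so local growth can stop a mouse eating or drinking while the mass is still fairly small. This is the likely reason for such an early endpoint, and it says nothing about the ability to spread. To form a deposit visible by H&E, cells must invade, enter the circulation, lodge in the lung and divide repeatedly, which commonly takes several weeks. At two weeks, any cells that had arrived could still be single or in tiny clusters that routine sections would miss. FTC-238 and TT2609-CO2 might also have looked negative at that time. Weekly imaging cannot fill the gap, since a bright neck tumour can obscure a faint chest signal, and blind reading cannot reveal deposits that have not had time to grow.

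She can conclude that FTC-238 and TT2609-CO2 are both able to give lung metastases in this model, by week five and week ten respectively. Two mice per line can demonstrate that ability, but cannot establish its frequency. Nor do those dates rank the lines for speed of spread, because they mark when the mice were killed.

WRO remains unclassified. It formed thyroid tumours, with no lung deposits detected at two weeks, but it should not be called non-metastatic. To answer the six-month question, she needs longer survival, for example by injecting far fewer cells into a larger group under the same humane endpoints, followed by ex vivo lung imaging and step sections. Tail-vein injection would separately test whether WRO can colonise the lung, though it bypasses escape from the thyroid.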